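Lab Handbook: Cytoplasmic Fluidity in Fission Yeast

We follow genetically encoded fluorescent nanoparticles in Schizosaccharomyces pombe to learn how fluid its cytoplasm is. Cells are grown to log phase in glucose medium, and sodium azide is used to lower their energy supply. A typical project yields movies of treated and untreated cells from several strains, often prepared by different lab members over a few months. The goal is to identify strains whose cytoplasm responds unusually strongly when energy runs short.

The usual practice is to standardise the azide concentration and let each person handle the cells as they like, but handling can then masquerade as a strain difference. In budding yeast, azide added directly to the culture causes roughly twice the slowing seen when it follows a sugar-free wash. Greater cytosolic acidification is the suspected cause. Neither the size nor the explanation is established for our organism and probe, so check as follows.

1. Split a wild-type culture and try both deliveries on the same day. This reveals how large a difference preparation alone can create.
2. Give one half 0.02% azide directly. Wash the other about five times without sugar, spinning for one to two minutes, and resuspend it in 2% glucose medium with 0.02% azide. Read both at 30 minutes so that exposure is equal.
3. Carry untreated, starved and washed-then-refed samples at the same medium pH. These separate the drug from sugar withdrawal and centrifugation.
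4. Measure ATP with luciferase, cytosolic pH with calibrated pHluorin, and cell volume. These show what the cells experienced, which the dose cannot tell you.
5. Film fast enough to link spots reliably. One minute at 0.5-second intervals suits mRNPs, but nanoparticles need much shorter intervals. Fit the first ten lags of the ensemble mean square displacement for the slope K, and report 1 − K(treated)/K(untreated), so that each strain has its own baseline.
6. Titrate potassium sorbate to the cytosolic pH you found, and match shrinkage with NaCl, starting at 0.4–0.8 M. Verify both in fission yeast. If either gives the same slowing, you need not invoke ATP loss.
7. Adopt one delivery for every strain and record it with each movie. Repeat the paired comparison before any change, because otherwise old and new results cannot safely be ranked together.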